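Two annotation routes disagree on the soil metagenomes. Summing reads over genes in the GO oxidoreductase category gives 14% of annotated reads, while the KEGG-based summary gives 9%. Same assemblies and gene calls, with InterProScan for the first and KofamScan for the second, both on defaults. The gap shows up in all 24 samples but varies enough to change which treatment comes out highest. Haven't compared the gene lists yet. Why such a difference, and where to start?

Most likely the two percentages measure different things, and a gap this size is unsurprising. InterProScan assigns GO terms from families and domains, so a broadly recognizable oxidoreductase fold can be enough. KofamScan requires a match above a threshold specific to each KO, which rejects many divergent or partial soil genes. Each route also has its own pool of annotated reads, so the denominators differ.

Start with the denominator, since it takes minutes. Recalculate both as a fraction of reads mapped to all predicted genes, using one count table and counting each gene once. Summing across GO child terms or KEGG pathways can count the same reads repeatedly. Check the definitions too: the fair comparison is GO:0016491 with its descendants against KOs carrying an EC 1 number, rather than a pathway category. Some proton-pumping respiratory enzymes have moved to EC 7, so treat those consistently.

Then split the genes into both, GO only and KEGG only, and rank the disagreements by read count. If GO-only genes mostly have no accepted KO, the cause is sensitivity. Look at their lengths and near-threshold hits in the detailed KofamScan output, and see whether complete genes alone close the gap. If they have a KO outside EC 1, the cause is the category mapping or an overbroad domain annotation. Inspect the top 20 or so families, expecting large ones such as short-chain dehydrogenases. If a family's GO term is accurate but implies no redox chemistry, trace its path to GO:0016491 and exclude any misplaced branch, since GO's own is_a links can be wrong.

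For the treatment ranking, plot each sample's gap against its annotation rate and fraction of partial genes, since uneven assembly quality can mimic a treatment effect. Also test whether the treatments differ beyond replicate variation, because near ties swap easily.

I'd use KOs for claims about particular processes, normalized to single-copy marker genes, and report GO as a sensitivity check. If the ranking still flips with matched definitions and denominators, report it as method dependent and analyse the families responsible. Total oxidoreductases is a very broad measure anyway.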